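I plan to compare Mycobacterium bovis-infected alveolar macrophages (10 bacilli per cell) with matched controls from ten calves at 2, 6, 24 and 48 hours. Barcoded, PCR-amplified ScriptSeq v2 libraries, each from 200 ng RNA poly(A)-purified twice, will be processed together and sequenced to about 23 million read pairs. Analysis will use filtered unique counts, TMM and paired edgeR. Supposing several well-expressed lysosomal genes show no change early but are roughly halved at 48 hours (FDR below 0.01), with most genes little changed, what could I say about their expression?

The main technical question is whether library preparation or normalisation could manufacture a twofold difference. Poly(A) selection, priming and PCR do favour some transcripts over others, but you are comparing each gene with itself in libraries processed together. Those preferences largely cancel in the ratio. To create your result, a bias would have to affect these genes selectively in infected samples, consistently across calves, and only at 48 hours. Nothing in the design suggests that, and the unchanged early samples argue against it.

Counting noise is also small for well-expressed genes at 23 million read pairs, and 200 ng is a reasonable input. TMM corrects for a minority of strongly induced transcripts taking up more of the library, and its main assumption, that most genes change little, fits your scenario. Bacterial RNA is largely removed by poly(A) selection, and remaining bacterial reads won't enter the bovine gene counts. Ten paired animals give edgeR a sound estimate of biological variation.

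You could therefore say that these lysosomal genes are downregulated late in M. bovis infection of alveolar macrophages. Their relative mRNA abundance is about half that of time-matched controls at 48 hours (log2 fold-change near −1, FDR below 0.01), with no detectable difference at the earlier times. Report that as a real expression difference, giving each gene's fold-change and FDR.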